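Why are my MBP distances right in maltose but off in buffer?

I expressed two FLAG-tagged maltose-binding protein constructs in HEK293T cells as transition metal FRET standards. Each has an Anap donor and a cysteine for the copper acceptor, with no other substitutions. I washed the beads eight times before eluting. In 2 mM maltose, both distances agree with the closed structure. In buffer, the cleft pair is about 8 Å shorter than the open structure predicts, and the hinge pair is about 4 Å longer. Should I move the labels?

Keep the labels, add the W340A mutation, and use 10 mM maltose for the closed state. Your errors have the signs and sizes of the closing motion itself, so the protein in buffer is almost certainly closed too.

Wild-type MBP from these cells appears to retain a cellular ligand. More washing or an ion exchange column is unlikely to help, since this ligand need not share maltose's micromolar affinity and rapid release. Its identity is unknown and the evidence is sparse, so let the mutant test the explanation.

W340A loosens binding, taking the maltose Kd to about 280 µM. Using occupancy = [L]/(Kd + [L]), your present 2 mM would give 88%, whereas 10 mM gives 97%.

Titrate both new constructs, measuring the donor with and without copper and correcting against cysteine-free controls. Efficiency should climb for the cleft pair and drop for the hinge pair. Once both responses saturate at approximately the expected size, you can compare the buffer values with the open structure.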